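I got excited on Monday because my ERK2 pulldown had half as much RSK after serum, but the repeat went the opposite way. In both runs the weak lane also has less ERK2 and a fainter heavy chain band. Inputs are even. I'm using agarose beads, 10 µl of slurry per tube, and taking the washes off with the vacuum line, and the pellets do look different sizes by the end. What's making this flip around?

You're almost certainly losing beads to the vacuum line. Every tube gets the same antibody, so a fainter heavy chain, less ERK2 and a smaller pellet all point to uneven recovery. Ten microliters of slurry is only about 5 µl of beads, and one close pass can take half.

Use 30 to 40 µl of 50% slurry, topping up with plain agarose if the resin is precious. Dispense with a cut tip and remix between tubes, since settling also gives unequal pellets. Spin at about 1,000 × g for a minute and remove washes by pipette, leaving 50 µl behind. Take off the last wash with a fine gel-loading tip. If pellets match at the start but still differ at the end, switch to magnetic beads or spin columns.

Meanwhile, divide RSK by ERK2 in each lane of your existing blots, using unsaturated exposures. If the ratios even out, bead loss explains the flip. I wouldn't count either run as evidence of a serum effect yet.

A real drop is plausible, since RSK can release ERK after activation. Test it in three independent experiments with the same starvation and stimulation times, checking phospho-ERK in the inputs. Running duplicate untreated IPs once will show how large a change you can trust.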